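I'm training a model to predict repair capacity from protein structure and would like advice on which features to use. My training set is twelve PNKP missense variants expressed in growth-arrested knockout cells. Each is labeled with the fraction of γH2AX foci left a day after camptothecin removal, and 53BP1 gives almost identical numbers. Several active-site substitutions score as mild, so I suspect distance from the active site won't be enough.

Secure the labels before selecting features. Those mild substitutions may lose both linked damage signals while leaving breaks unsealed, and your model would learn the wrong severity order.

Measure all twelve by neutral comet, mild ones first, with wild-type and empty-vector controls. Match the dose and timing to the staining, and repeat three times independently. Relabel each variant with its 24-hour mean tail moment minus that of its vehicle control. This failure of foci is only sparsely documented, but it can be variant-specific, so a conversion fitted to a few lines cannot rescue the remaining labels.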